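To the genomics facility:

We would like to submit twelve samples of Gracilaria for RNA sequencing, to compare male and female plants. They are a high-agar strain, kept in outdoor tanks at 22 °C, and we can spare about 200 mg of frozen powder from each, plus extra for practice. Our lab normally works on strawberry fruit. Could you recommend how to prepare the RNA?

Moving between two gel-rich materials makes it natural to bring the same heavy cleanup along. But similar textures can hide different chemistry, and purification aimed at troublemakers that are scarce still takes its toll on a short-lived molecule.

You may well use CTAB and lithium chloride for fruit. Among seaweeds, that mainly helps the browns, probably because of their phenolics and alginate. In Gracilaria it would be likely to use up your single portions for a meagre return.

We recommend guanidine and a silica column, which in agar-producing reds yields about four times as much or more, usually of better integrity. High agar content warrants neither CTAB nor a specialist kit.

Vortex the powder, still frozen, for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge at 15,000 g for five minutes, combine the supernatant with an equal volume of absolute ethanol, and spin it through the column at 8,000 g. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol. Dry at 13,000 g for five minutes, elute in 20 µL of water and treat with DNase. Send three practice preps first, so that we can check the yield and look for a 28S/18S ratio of 1.0 or better.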